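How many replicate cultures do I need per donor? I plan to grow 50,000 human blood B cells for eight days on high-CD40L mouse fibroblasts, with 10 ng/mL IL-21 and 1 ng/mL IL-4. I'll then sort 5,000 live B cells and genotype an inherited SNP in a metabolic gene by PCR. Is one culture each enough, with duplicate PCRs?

Best answer: Growth signals can interfere with each other, which matters whenever a plan relies on their combined output. Your recipe has such a pair. IL-4 can lower B-cell viability and yield, and high CD40L worsens that, so a tight cell budget could fail.

To affect your answer, though, the loss would have to leave too little DNA or change the genotype. You need only a tenth of the cells you seed, so even badly reduced expansion leaves plenty. The survivors carry the same inherited alleles as the cells that die, and class switching doesn't rearrange your locus. Run one culture per donor as written, with duplicate PCRs and your normal genotyping controls.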